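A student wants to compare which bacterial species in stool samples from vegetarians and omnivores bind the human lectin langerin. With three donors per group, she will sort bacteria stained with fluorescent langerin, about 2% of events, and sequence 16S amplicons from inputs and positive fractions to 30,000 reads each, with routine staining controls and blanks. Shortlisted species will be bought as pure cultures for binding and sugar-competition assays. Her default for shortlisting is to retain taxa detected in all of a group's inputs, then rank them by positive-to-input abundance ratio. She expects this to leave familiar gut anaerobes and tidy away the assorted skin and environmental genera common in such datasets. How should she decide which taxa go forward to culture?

The shortlist should capture plausible binders, since the pure-culture assays will establish binding and sugar specificity. Staining controls address background fluorescence. Sheath fluid, extraction reagents and the langerin preparation can also contribute DNA to a small sorted sample, so contamination is a reasonable concern, but blanks test that more directly than presence in the inputs does.

The input filter also removes real organisms that are rare. Sorting 2% of events can enrich a strong binder up to about fiftyfold. A species at 0.003% of the input would give about one read in 30,000, yet about 45 reads in the positive fraction. Its chance of detection is roughly 60% per input and only about 20% across all three. The filter would thus discard this excellent binder four times in five, even if every donor carried it. Real differences in carriage would increase the loss.

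Nor does a skin or environmental name establish contamination. Such organisms can reach stool through food or swallowing, would probably be rare there, and may carry glycans that langerin recognizes. Food-borne species could be especially relevant to a comparison of diets.

Ranking needs similar care, because an input count of zero or one makes the raw ratio infinite or unstable. A zero should be treated as abundance below the detection limit.

She should therefore shortlist from the positive fractions, keeping taxa clearly above the blanks and preferring those found in at least two donors, without requiring input detection or excluding genera by habitat. The blanks should include langerin reagent passed through the sorter without stool. Candidates should then be ranked by the lower confidence bound on within-donor enrichment, and the leading ones bought for culture, with any dietary difference treated as provisional at three donors per group.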